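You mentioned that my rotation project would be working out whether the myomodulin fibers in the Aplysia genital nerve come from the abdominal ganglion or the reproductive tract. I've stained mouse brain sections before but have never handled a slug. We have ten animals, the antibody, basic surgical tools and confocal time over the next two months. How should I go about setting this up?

Start by staining whole mounts of the ganglion, nerve and tract from two animals, looking for positive cell bodies. Anesthetize with isotonic magnesium chloride, a third to half of body weight, and have someone demonstrate the dissection. Fix pinned tissue overnight in 4 percent paraformaldehyde, desheath the ganglion, and allow about three days in primary with Triton, since penetration is slower than in sections.

Next, practice surgery on one animal, then ligate the nerve in four, with two shams and one spare. Use two ties a few millimeters apart and wait three days at about 15°C, since staining may not change sooner. Timing for this nerve is uncertain, so leave two of the four until day five. Compare each side with the shams, looking for fading where axons are cut off from their cell bodies. Fading on the ganglion side points to the tract as the source, and vice versa. Buildup may not appear, but outside both ties it suggests two sources.

If surgery proves awkward or the result ambiguous, backfill excised nerves in each direction with neurobiotin and look for double-labeled cells.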